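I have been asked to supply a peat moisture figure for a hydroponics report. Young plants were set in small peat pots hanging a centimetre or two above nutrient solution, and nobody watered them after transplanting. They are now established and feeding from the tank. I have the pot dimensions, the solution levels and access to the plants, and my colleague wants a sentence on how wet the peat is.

My first instinct is to write "dry, since it never touches the liquid", but that forgets the roots. Surface tension draws wet roots together, and the channels between them lift water. Rise is roughly h = 15/r, both in millimetres, so a channel of radius 0.5 mm lifts 30 mm and clears this gap. Just three clinging roots can keep peat above 70% water by volume, although it may have been below 30% before they crossed.

So I need to look underneath without lifting anything, since lifting can create bundles. I will count pots with no roots in solution, with separate roots, and with a continuous wet bundle. Then I will oven-dry some of each and calculate percent water as 100 × grams lost / pot volume in cubic centimetres. I cannot guess the separate-root class at all.

My sentence should give each class's share and moisture, and say whether roots connected peat to solution. Those rough percentages rest on thin evidence, so I will report my own measurements. Next run, I will also sample just after transplanting.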